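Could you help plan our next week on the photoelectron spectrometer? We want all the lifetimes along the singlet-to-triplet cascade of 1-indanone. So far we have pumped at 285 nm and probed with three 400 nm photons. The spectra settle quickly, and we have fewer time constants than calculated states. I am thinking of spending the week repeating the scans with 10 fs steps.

Hold off on finer scans, because your missing state might be long-lived and beyond the probe's reach.

First, calculate each state's configuration, prioritizing triplets that resemble no low-lying singlet. Strip off the excited electron to find the cation that ionization favors.

Next, compare the vertical gap to that cation with your 9.3 eV total. Gaps near or above it suggest, without proving, a blind spot.

If any appear, use the week for extreme-ultraviolet probing or transient absorption pumped at 285 nm, keeping solution lifetimes distinct. Otherwise, pursue fast decay or overlapping bands.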